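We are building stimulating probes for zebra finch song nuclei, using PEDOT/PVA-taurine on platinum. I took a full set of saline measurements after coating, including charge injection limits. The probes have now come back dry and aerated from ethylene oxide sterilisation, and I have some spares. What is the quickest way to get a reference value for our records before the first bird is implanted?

Most people would run a quick voltammogram and keep the old limit if storage capacity matched. However, drying and sterilisation can reduce injectable charge while storage initially appears intact.

Rehydrate your spares completely and rerun your original charge-balanced biphasic pulses. Turn up the current until the final cathodic voltage, less the access voltage, is −0.6 V versus Ag/AgCl. Multiply that current by phase width, divide by geometric area, and adopt this as your reference.

The drop is only thinly documented, so compare each probe with its earlier reading. Check polarisation again in the bird.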